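A sample never enters a reaction alone, and its companions can stop that reaction working. In rapid Nanopore sequencing, pipetting more DNA extract to reach the recommended mass can make a worse library. One extraction kit's elution buffer reportedly inhibits the preparation, possibly through azide, so you cap the extract volume.

Or take mannan, a sugar polymer that diatoms secrete. Enzymes that detect it can give no signal in concentrated culture medium, possibly because other sulfated polymers are concentrated with it. Purify it first and the signal appears. Both times, the target is there, but the mixture lets you down.

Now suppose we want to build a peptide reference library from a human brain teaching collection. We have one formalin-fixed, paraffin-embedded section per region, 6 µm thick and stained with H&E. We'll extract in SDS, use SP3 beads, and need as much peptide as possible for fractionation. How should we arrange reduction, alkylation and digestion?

Ask what comes along with the protein. The stain accompanies it as buffer accompanied the DNA, and other polymers the mannan. Add DTT and iodoacetamide to that lysate and you can lose up to 80% of your peptides, leaving little to fractionate. Eosin is probably responsible. Using less extract would defeat our purpose, so we purify, as with the mannan.

The timing is something you simply have to know: clean up before reducing and alkylating. Bind to the beads with 2.5 volumes of acetonitrile, wash twice in 70% ethanol and once in acetonitrile, and resuspend in 50 mM ammonium bicarbonate. Now give 10 mM DTT, then 20 mM iodoacetamide, then trypsin. Expect about the yield of unstained tissue.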